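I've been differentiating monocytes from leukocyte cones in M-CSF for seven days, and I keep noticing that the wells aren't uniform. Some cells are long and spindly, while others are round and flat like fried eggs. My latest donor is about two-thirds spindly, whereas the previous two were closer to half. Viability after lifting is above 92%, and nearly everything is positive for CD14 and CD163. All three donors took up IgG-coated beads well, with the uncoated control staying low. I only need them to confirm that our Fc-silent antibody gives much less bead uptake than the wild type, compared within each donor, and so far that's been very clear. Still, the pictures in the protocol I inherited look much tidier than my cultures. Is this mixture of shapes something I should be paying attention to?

No, a mixture of spindly and fried-egg cells is normal for M-CSF macrophages, and a shift from half to two-thirds spindly is ordinary donor variation. Shape also changes with local density and serum lot, and protocol pictures tend to show someone's best field.

Your viability, markers and bead uptake all say the cells are fit for the job. Because you compare wild type with Fc-silent within each donor, both antibodies see the same mixture, so I'd keep the protocol as it is.

A few habits will keep that comparison clean:

- Pool each donor's lifted cells before dividing them among conditions, which evens out differences between wells.
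- Lift thoroughly, since the most adherent cells are easily left behind.
- Keep the seeding density and the serum and M-CSF lots the same through the series.
- Plot the results paired by donor, with the uncoated control alongside, since absolute uptake will vary.

I'd only revisit the cultures if they started detaching in large numbers, viability dropped, or wild-type uptake fell toward background. A quick day-seven photo of each donor will give you a more realistic reference than the inherited pictures.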